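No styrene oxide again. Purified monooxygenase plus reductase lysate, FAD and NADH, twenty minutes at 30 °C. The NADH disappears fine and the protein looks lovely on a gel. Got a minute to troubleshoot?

My best bet is uncoupling. The reductase makes reduced FAD faster than the monooxygenase can use it, and the excess reacts with oxygen to give peroxide. Lysate also oxidises NADH by itself, so its disappearance says little about epoxidation. Try 2 to 5 µM monooxygenase, 10 µM FAD and a few hundred U/mL catalase, with the lysate at its current level and diluted 10- and 100-fold. Formate and formate dehydrogenase will keep NADH supplied.

Next, you could be losing product to hydrolysis, lysate enzymes or the workup. Alongside those reactions, spike 100 µM styrene oxide into buffer and into lysate, and extract at zero and twenty minutes. Poor recovery at zero implicates extraction or detection, while loss only in lysate calls for purified reductase. Avoid acid quenches, extract into ethyl acetate with an internal standard, and don't dry it down.

Styrene also evaporates and soaks into plastic. Add 1 mM from a fresh stock to glass vials with PTFE-lined caps, leave some air, and confirm that some remains at the end.

If both compounds survive and there's still no product, suspect the monooxygenase, since a gel can't show that it's folded. Test whole cells expressing it with styrene and glucose. Epoxide there points to damage during purification, while none makes the construct worth resequencing.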